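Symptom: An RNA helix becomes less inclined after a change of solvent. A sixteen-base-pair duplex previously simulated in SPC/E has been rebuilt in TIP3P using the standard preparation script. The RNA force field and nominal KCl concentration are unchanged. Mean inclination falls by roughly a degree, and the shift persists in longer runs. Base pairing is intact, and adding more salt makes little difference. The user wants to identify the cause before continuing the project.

Cross the ion parameters between the two waters, so that you have all four combinations with equal box sizes and ion numbers. Preparation scripts commonly load different ions for each water. The SPC/E potassium makes more major-groove and phosphate contacts, which makes it the leading suspect. A weak response to extra salt does not clear it, because inclination can plateau with concentration while still depending on ion parameters.

Measure inclination without the outer two pairs at either end. Writing I(water, ions), with S for SPC/E and T for TIP3P, calculate:

Ion effect = [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2.

Subtract this from I(S,S) − I(T,T) to obtain the water effect. Use replicates to judge noise, and report a water–ion interaction if the two swaps clearly disagree.

Next, histogram each cation's distance to its nearest RNA atom and count ions inside the minima, near 3.5 and 6.3 Å. The diagnosis holds if both binding and inclination track the ion set. Supporting evidence is narrow, so confirm it for your duplex. Return to matched parameters for production.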